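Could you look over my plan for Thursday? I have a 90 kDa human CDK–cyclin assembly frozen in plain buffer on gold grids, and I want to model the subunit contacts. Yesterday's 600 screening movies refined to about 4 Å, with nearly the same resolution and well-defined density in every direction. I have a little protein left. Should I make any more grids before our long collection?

Use the grid you screened. Refreezing with a lysine-rich peptide is worthwhile when a small kinase complex settles mostly on one face, leaving views missing and the map streaked. Your map is equally well resolved in all directions, so your views are already adequate. An additive could introduce stray density, and tilting would thicken the effective ice.

On Thursday, collect untilted at 300 kV, using about 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Keep live refinement running, gather as many good movies as time allows, and save your spare protein.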